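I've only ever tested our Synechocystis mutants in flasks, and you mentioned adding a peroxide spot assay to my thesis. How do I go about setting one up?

I'd treat the cells in liquid and spot them onto ordinary BG-11 agar, since peroxide decays in plates and the thiosulfate often added to them destroys it.

Adjust mid-log wild type and mutants to OD730 0.5. Expose them to 0, 0.5, 1, 2, 4 and 8 mM freshly diluted peroxide for an hour under your usual light, then pellet and wash. Keep density and lighting identical, as both affect killing.

Spot 5 µL of each, undiluted and in four tenfold dilutions, onto well-dried, antibiotic-free plates, with wild type on every plate. Incubate at 30°C under about 30 µmol photons/m²/s for 7 to 10 days, guarding against drying.

Check first that your mutants grow on agar untreated. Then choose a dose costing wild type about one spot, and run three independent cultures.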